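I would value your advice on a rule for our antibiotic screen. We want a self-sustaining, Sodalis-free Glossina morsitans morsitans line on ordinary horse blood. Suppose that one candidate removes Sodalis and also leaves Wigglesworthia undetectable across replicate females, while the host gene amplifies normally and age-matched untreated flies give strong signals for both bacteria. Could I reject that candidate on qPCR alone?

Candidates are commonly judged by Wigglesworthia qPCR, and the weakness of doing so is that a normal result cannot guarantee fertility. Streptozotocin at 2.5–20 µg/ml, for instance, spares the symbiont's density while causing ovarian atrophy and ending deposition after cycle one. A treatment that passes qPCR therefore still needs larval counts through a second cycle.

Your candidate, however, would have eliminated Wigglesworthia. Tsetse need that symbiont to reproduce, and qPCR is the proper way to detect its loss, so the ordinary interpretation holds.

Calculate Wigglesworthia genome copies per host genome for the controls, and record the treated females as below the detection limit. Normal host amplification shows that the extracts are usable, while the untreated flies show that the symbiont assay works. Weeks of counting larvae would add nothing to this decision.

Save your breeding cages for a regimen that retains the symbiont, such as streptozotocin at 0.5 µg/ml in every meal, and reject this candidate on the qPCR result.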